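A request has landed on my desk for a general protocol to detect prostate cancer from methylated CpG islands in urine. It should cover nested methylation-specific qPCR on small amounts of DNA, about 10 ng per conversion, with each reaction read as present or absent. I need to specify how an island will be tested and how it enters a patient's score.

Most people would screen several primer sets and keep the winner. But in this material, assays on different regions and strands of an island often detect different patients, so the winner misses cancers that another catches. Combining two raises the island's sensitivity, usually by more than it lowers specificity, and I must allow for those extra false positives. My protocol will specify forward- and reverse-strand assays on different regions, with outer primers under 200 bp apart. Either one amplifying will make the island positive, and each island will count once.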